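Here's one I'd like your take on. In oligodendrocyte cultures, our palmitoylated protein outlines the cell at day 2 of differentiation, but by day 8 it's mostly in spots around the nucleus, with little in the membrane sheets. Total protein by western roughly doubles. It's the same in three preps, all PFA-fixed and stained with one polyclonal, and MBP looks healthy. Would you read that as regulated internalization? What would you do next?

Not yet. My first suspicion is that the protein is in the sheets and you're losing it or failing to detect it. Three preps show reproducibility, but they share one fixation method and one antibody. The sheets are extremely thin and lipid-rich, so detergent can strip palmitoylated proteins after PFA, while compaction can exclude antibodies. Healthy MBP staining doesn't rule out either.

If the shift is real, it could just as well be newly made protein held in the Golgi or sent to lysosomes, particularly as the total doubles. The same surface amount spread over a much larger membrane would also look dimmer. Finally, the polyclonal could be recognizing something else that appears with maturation.

I'd first fix day-2 and day-8 sister coverslips in 4% PFA for 10 to 15 minutes and compare no detergent, 0.05% saponin throughout, and 0.1% Triton for 3 to 5 minutes. Sheet signal that returns with gentler treatment indicates extraction, whereas signal needing stronger treatment indicates poor access. Take an exposure that saturates the cell body, since bright spots easily hide faint sheets. If the epitope is extracellular, also stain live cells for 20 to 30 minutes on ice.

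Alongside that, co-stain for GM130, EEA1 and LAMP1 to identify the spots, and check specificity by knockdown or with a second antibody. The best independent test is live imaging of a weakly expressed fluorescent fusion, tagged away from the lipidation sites. Fluorescent sheets that go dark during processing would settle the matter.

If the redistribution survives those checks, measure uptake directly at both ages. For a protein with an extracellular domain, use antibody feeding or cleavable surface biotinylation with chases of about 5, 15 and 30 minutes, normalized to the starting surface pool. For one on the cytoplasmic face, use a photoconvertible tag and compare palmitoylation by acyl-RAC, since depalmitoylation can release it without any endocytosis. For now, I'd call it a stage-dependent change in staining.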